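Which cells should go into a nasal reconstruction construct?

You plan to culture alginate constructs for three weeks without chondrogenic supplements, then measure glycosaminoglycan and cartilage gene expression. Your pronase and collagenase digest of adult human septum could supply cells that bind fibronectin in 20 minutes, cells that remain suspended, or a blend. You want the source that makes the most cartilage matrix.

**Problem:** Those options omit the unsorted digest. Under these conditions, neither fraction nor a blend outperforms it on either readout. Comparing only the fractions hides this.

**Explanation:** Fibronectin holds about half the fresh cells, probably including many ordinary chondrocytes. CD44 and CD90 cannot guide the choice, since most cells in every group express them by first passage.

**Check:** Results are inconsistent across laboratories, so run a pilot.

1. Set aside unsorted cells from each donor before separating the remainder.
2. Count 20-minute attachment on fibronectin and BSA. Comparable counts suggest nonspecific adhesion.
3. Expand attached, unattached and unsorted cells equally, and encapsulate them at one density.
4. At three weeks, compare glycosaminoglycan and type I and II collagen expression within donors. Evidence points both ways on whether attached cells express more type II collagen than unsorted cells.

Repeat the pilot if you introduce growth factors or extended expansion, where the ranking has yet to be established.

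**Action:** Build with unsorted cells unless a fraction reproducibly makes better matrix.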